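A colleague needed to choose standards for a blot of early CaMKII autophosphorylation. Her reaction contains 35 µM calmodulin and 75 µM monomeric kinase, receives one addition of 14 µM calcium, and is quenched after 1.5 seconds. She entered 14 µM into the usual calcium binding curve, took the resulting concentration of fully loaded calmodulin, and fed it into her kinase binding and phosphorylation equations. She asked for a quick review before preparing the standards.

The binding curve needs replacing, because it could put her standards a hundredfold or more too high. It assumes instant equilibrium with 14 µM free calcium. Her mixture has 140 µM of sites competing for those ions, and the slow C-lobe probably rarely fills while the fast N-lobe is also occupied. Excluding partly loaded calmodulin from kinase causes a smaller, severalfold underestimate, so correcting only that would leave the main error intact.

She should integrate mass-action equations with total calcium conserved, tracking zero, one or two ions on each lobe, on and off the kinase. The product of dissociation constants must match along both paths around each binding cycle. Paired, calmodulin-bound subunits should phosphorylate at about 1 per second when fully loaded, and at a tenth to a twentieth of that with one lobe loaded. A plot of all states should show no more than 3.5 µM fully loaded calmodulin.

Because the expected gap comes only from modeling, she should try a broad dilution series of standards with her first reaction.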